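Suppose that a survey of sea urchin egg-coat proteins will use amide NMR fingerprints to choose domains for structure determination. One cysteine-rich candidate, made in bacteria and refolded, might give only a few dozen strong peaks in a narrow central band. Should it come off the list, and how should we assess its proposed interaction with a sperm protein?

Begin with peak height, which falls as linewidth grows. Linewidth grows with particle size for rigid residues, while mobile tails stay sharp. An aggregated fold can thus resemble a coil. That may explain why TGM-D1, a refolded nematode domain, looks disordered yet gives a dispersed HSQC at 20 μM in 10 mM CHAPS. Try those two conditions together first, and see whether your candidate's peaks spread. Assess binding without detergent, comparing labeled sperm protein's peak heights and positions before and after adding 1.2 equivalents of unlabeled candidate. Keep the candidate listed until you have both answers.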